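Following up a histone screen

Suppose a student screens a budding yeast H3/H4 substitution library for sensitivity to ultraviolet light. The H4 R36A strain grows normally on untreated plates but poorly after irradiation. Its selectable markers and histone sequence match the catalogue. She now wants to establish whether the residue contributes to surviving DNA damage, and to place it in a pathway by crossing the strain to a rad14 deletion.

A library phenotype is a lead until it has been reproduced in a newly constructed strain. Catalogue checks reveal neither secondary mutations nor diploidization, and a diploidized stock mates readily, yielding triploids with mostly dead spores. Any cross should therefore be preceded by flow cytometry against standards of known ploidy.

The essential step is reconstruction. The student starts with a haploid in which a different marker replaces one H3-H4 locus and the second remains intact. She introduces the marked mutant cassette, keeps transformants that have exchanged markers, and confirms them by flanking PCR and sequencing. Crosses then bring in the second locus deletion and the rad14 deletion. A wild-type cassette goes through identical steps.

Several independent isolates are checked for ploidy, frozen early, and plated with and without irradiation. The untreated plates matter because reconstruction can expose a growth defect as well as erase a sensitivity. The substitution is held responsible when the phenotype reappears and cosegregates with it.

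How often library strains disagree with rebuilt ones is not established. A disagreement alone cannot distinguish among ploidy, gene dosage, acquired mutations and strain background.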